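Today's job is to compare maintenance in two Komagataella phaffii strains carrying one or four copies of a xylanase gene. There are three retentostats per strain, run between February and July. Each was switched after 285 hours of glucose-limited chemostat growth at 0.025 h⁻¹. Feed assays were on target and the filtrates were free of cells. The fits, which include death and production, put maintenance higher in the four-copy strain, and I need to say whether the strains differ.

Runs spread over months make me check how long each culture waited before retention. A longer slow chemostat phase can raise later maintenance and lower viability and biomass yield in this yeast, even after steady state, so it needs limiting and matching. Here every run had 285 hours, or about 7.1 volume changes. Unequal duration therefore cannot explain the gap. I will treat each reactor as one replicate, compare the maintenance estimates with Welch's t-test, and report the strain difference with its confidence interval.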